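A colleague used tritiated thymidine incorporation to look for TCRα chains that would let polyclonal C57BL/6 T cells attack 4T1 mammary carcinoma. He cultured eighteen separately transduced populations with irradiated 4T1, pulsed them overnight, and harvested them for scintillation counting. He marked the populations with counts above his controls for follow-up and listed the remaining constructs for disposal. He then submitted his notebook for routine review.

Rescreen all eighteen against irradiated BALB/c splenocytes alongside 4T1, with syngeneic and vector-only controls, and retain anything positive with either stimulator. The splenocytes supply the tumor's MHC on professional antigen-presenting cells. Thymidine records DNA synthesis, which killing does not require, so the disposal list might contain about half the effective chains. That fraction is uncertain, particularly with this more sensitive readout. Let specific killing of 4T1, with a syngeneic tumor spared, determine the final selection. With so small a panel, check the chains that fail both screens for killing too.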